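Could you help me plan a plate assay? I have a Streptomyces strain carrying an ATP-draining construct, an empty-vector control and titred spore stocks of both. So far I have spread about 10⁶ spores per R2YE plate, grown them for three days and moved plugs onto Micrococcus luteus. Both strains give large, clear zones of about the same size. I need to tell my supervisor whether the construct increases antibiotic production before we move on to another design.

Repeat the comparison at about 10³ spores per plate before dropping the construct. Crowding can itself induce antibiotic production, probably because the culture exhausts its nutrients early. Your control may therefore already have the energy shortage that the construct is meant to create.

1. Pour exactly 20 mL of R2YE per 9 cm dish, since volume sets the food available per spore. Omit added phosphate, leaving about 1 mM. Extra phosphate would repress both strains.
2. Dilute each stock to 10⁴ viable spores per mL and spread 100 µL. This count matters most, so do not raise it to get an earlier lawn.
3. Add plates with 10⁴ and 10⁵ spores to see where your control switches on. Evidence for the density effect is thin and results differ between labs, so you need this check.
4. Incubate at 28 °C and cut plugs from similarly covered areas at 72 hours. With a new strain, sample at 48 and 96 hours too.
5. Weigh dried mycelium from parallel cultures on cellophane. ATP drain can increase growth, which could explain part of a larger zone.
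6. Choose a density and time giving reproducible growth of both strains and small control zones, then confirm the comparison independently. If the control remains strongly active, use fewer spores or sample earlier.
7. Assay an extract dilution series and fit d = a + b·log₁₀(C), where d is zone diameter and C is concentration. If the active compounds are similar, a diameter difference Δd implies a ratio of about 10^(Δd/b).
8. Before reporting no effect, compare extracts of mycelium and agar by LC-MS on one instrument. Similar zones can conceal tenfold or greater differences in individual compounds.

Dense plates may still be the better choice when you later want to harvest material.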